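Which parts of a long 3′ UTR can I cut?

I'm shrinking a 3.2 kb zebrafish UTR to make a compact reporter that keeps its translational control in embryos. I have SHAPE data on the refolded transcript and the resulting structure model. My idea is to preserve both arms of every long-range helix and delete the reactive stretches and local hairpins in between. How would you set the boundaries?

**Best answer:** Those deletions could remove functional partners. Your model captures the dominant refolded state, where transient or protein-assisted pairings may be open or locally paired. Sampling alternatives or tweaking parameters may not reveal them.

First fold the full sequence without SHAPE too, with no distance limit. Provisionally preserve probable long-range helices from either fold, even those with reactive arms or competing hairpins. Test shared helices and each fold's unique ones by disruption and compensatory rescue, then set boundaries. Both folds can miss contacts, so assay the shortened reporter in embryos.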